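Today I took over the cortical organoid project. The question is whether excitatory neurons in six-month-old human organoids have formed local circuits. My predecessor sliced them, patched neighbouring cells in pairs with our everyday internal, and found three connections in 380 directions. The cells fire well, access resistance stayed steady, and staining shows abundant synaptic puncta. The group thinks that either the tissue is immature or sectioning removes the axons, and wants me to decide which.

I need to add a third possibility, which is that patching suppresses the synapses we are counting. Our internal contains ATP and GTP, and some escapes on every approach. This may explain why rat CA3 can look about 1% connected yet nearer 4–5% without nucleotides or pipettes. Steady access would not warn me. The case is tentative even in rats, so I cannot transfer those numbers to organoids.

My first job is to run nucleotide-free and everyday internal in alternating slices, matched for culture age, temperature, region and cell distance. I will budget some 500 directions apiece, sufficient for a difference like 1% versus 4%. I will approach gently, avoid retries and check for rundown. For each solution I will divide connections by directions, then estimate the ratio with intervals clustered by organoid.

I will also trace filled partners, since frequent contacts would undermine the sectioning explanation. If removing nucleotides raises the rate, our recordings were contributing to the silence. Until I know, I will not call the tissue immature.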